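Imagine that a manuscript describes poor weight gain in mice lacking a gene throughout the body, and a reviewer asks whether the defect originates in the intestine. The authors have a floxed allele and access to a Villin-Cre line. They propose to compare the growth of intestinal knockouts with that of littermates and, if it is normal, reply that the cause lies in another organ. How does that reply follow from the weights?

The usual inference treats every Cre-positive mouse as lacking the gene throughout its gut epithelium, which a deletion band cannot establish.

Start from how the weights arise. Cre deletes cell by cell, and crypts that escape keep producing gene-positive epithelium. If a fraction f escapes, the scale measures growth with a fraction 1 − f deleted. The whole-body knockout has f = 0. Normal growth therefore shows that epithelial loss alone is insufficient only when f is also zero in the conditional mice.

The distinction matters for Lsd1 in mouse intestine, where complete deletion causes poor weight gain and usually diarrhea, but patchy knockouts can look healthy. Similar masking isn't established for other genes.

It follows that the authors must look at f directly. They should choose the driver by stock number and stain along the small intestine and colon, beside Cre-negative littermates, for protein-positive crypts. Because results differ between labs, they should also raise small cohorts with their driver and a fully deleting one side by side, comparing weight and stool with littermates from 2 to 12 weeks. The reviewer's answer should come from the cohort with no positive crypts.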